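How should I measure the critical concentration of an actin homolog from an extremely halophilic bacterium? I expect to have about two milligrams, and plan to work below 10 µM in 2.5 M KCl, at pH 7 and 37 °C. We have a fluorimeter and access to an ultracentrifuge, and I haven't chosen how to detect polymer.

Start by asking what each detector needs beyond polymer being there. Any added requirement turns some true positives into zeros. Think of testing injured rats on a rotating rod: the score needs willingness as well as coordination, so animals that refuse look less recovered than they are.

Right-angle scattering in your fluorimeter needs assemblies large and plentiful enough to outshine the background. Small ones could go unrecorded, like the ability of a reluctant rat, and you would overestimate the critical concentration or decide that nothing forms.

At least one haloarchaeal actin pellets with ATP in molar KCl while giving no scattering signal unless crowded. Your bacterial protein may differ, so check it both ways.

First incubate a series with 2.5 mM MgATP for three hours, spin at about 436,000 × g for 30 minutes, and find the x-intercept of pelleted versus total protein. Next try scattering at your top concentration with and without 17.6% PEG 8000, including ADP and protein-free controls and looking out for KCl crystals. Leave PEG out if the signal is good without it. Otherwise read three-hour endpoints in PEG at 315 nm, subtract matched blanks, and check that the breakpoint falls near your PEG-free pelleting value.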